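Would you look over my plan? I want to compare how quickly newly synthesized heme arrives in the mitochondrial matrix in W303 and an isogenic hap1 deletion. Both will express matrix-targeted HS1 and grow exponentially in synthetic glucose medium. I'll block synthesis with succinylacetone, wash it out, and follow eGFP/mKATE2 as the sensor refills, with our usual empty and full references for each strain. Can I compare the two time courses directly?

Your measurement is the refilling of matrix HS1 from a depleted start, and that makes the direct comparison sound. Hap1 causes trouble when someone borrows a resting M7A baseline from S288C and looks for a decrease in a functional-Hap1 strain, where the sensor is often nearly empty already. Resting occupancy depends on Hap1 in mitochondria too. You, however, are emptying the sensor deliberately and watching it rise, and losing Hap1 does not change the rate of delivery to the matrix.

Deplete both strains in the same way, wash out the inhibitor together, and sample at matching times. Convert each ratio to occupancy with (R − R_empty)/(R_full − R_empty), using that strain's own matrix-sensor references. Repeat on another day, and compare the refilling curves against the replicate variation. Keep your conclusion to matrix delivery, since these curves do not measure resting cytosolic heme or total heme.

You need no change of sensor and no correction for genotype. Run the HS1 time courses as planned and compare them directly.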